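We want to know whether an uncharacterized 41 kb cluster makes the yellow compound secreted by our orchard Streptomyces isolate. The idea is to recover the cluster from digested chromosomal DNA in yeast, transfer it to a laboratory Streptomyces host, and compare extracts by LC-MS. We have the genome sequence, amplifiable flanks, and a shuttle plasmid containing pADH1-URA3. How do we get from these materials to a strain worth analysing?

Flank the entire pADH1-URA3 cassette with 1 kb boundary arms, cut between promoter and gene, and select on 5-fluoroorotic acid. This follows from how colonies arise. Linear vector persists by reclosing or by capturing DNA. Reclosure usually dominates, so it must restore URA3 and become lethal. Capture probably benefits from long homology, yet only about 130 bp fits behind the promoter. The arms therefore belong outside, where recombination deletes URA3. The layout is only lightly tested, so confirm by PCR and digestion that the cluster, including its outermost promoters, is complete before interpreting any extracts.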